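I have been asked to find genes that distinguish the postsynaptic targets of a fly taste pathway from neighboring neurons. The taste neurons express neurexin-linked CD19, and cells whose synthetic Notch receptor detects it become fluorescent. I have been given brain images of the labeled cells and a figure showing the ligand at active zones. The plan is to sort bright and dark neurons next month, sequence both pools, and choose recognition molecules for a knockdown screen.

My gene list depends on bright meaning connected, and that figure cannot establish it. Neurexin ligands also mark non-partners despite synaptic enrichment, probably from axon shafts, so I could be sequencing mere neighbors. Before sorting, I will compare this ligand with synaptobrevin and syndecan versions, the safer starting choices. I need receptor-positive cells that electron microscopy shows touching these axons without receiving synapses. A ligand that labels them above driverless controls is out. Other groups have had mixed results, so I will sort only with one that passes here.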